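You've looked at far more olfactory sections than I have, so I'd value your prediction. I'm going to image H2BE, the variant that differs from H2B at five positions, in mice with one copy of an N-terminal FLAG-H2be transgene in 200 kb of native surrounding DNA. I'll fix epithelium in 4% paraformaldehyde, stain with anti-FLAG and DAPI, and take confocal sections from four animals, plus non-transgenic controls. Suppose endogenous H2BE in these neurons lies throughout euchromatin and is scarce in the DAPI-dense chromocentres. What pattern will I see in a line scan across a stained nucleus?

My first question is whether the tagged histone gets into chromatin. If most of it stayed free, I might see a diffuse nuclear signal that said little about native H2BE. But FLAG is only eight residues long and sits on the flexible N-terminal tail, away from the histone fold that pairs with H2A. H2B generally assembles even with something as large as GFP attached. A single copy in 200 kb of native DNA should also give near-normal expression, so I see little reason to expect a large unincorporated pool.

I also wonder whether fixed, compact chromatin could exclude the antibody. That might deepen the dips over chromocentres, but since H2BE is taken to be scarce there already, it would not change the pattern.

I therefore expect FLAG to follow endogenous H2BE. Along your line scan, it should rise from background at the nuclear edge, form a broad, somewhat grainy plateau through euchromatin, and fall wherever DAPI peaks over a chromocentre. Mature olfactory neurons often have one or a few large central chromocentres, so a scan through the middle will often show two FLAG shoulders flanking a trough that coincides with the DAPI peak. Optical blur will keep that trough from reaching zero, and a nucleolus may produce a dip in both channels. Overall brightness may vary between neurons, while non-transgenic nuclei should show only low, flat background.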